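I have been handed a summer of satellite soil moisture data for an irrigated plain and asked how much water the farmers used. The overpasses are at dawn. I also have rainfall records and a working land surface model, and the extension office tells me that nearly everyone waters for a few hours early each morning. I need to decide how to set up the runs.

The natural first move is to fit a constant application rate. But steady wetting can leave modeled soil drier than equal pulses, so my fit would invent water. With 0.01 cm³/cm³ potentially worth 20% or more, I could finish about half too high and still correlate beautifully. I will therefore put every candidate amount into the real morning hours before fitting. Other labs' findings are mixed, so I should check my own model: run equal water both ways, then divide the dawn moisture gap by the moisture gained per unit of irrigation to approximate the error.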